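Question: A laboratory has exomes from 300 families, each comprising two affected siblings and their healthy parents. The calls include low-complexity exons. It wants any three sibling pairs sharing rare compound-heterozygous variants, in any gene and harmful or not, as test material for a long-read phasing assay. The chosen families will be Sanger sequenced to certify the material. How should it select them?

Model answer: The standard filter, one variant called only in each parent, rejects candidates outright, and such filters lose real cases whose qualifying signal is weak. Gating Thetis immune cells on the marker RORγt, for instance, misses many in the subset that barely expresses it. Here, a parental allele uncalled in low-complexity sequence would remove a true pair. In a diagnostic search, that might be the family's only answer.

This laboratory, however, needs any three examples. Harmless compound-heterozygous pairs are common enough that 300 families will supply far more. Some will probably be lost, but the examples are interchangeable, and nothing is being concluded about the rejects or their frequency.

It should apply the standard parental filter, choose three well-supported pairs, and certify them as planned.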